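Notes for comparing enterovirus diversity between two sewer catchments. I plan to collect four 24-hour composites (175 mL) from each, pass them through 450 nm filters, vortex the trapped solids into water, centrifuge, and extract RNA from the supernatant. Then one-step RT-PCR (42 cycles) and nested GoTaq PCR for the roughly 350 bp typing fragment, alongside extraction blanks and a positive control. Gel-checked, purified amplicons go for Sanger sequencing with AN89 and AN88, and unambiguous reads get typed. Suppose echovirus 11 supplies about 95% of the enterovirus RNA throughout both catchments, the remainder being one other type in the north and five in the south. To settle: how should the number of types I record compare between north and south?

Sanger sequencing reads all the molecules in an amplicon together, and the base called at each position is the tallest peak. A second template generally needs to make up roughly 15–20% of the product to be distinguished from background. Different enterovirus types give typing fragments of nearly the same length, so the gel will not separate them.

Could the minor types still show up here? The northern one starts at 5%, and the five southern ones average 1% each, all well below that limit. Primer bias or chance sampling of very few templates could occasionally lift one, but nested PCR does not systematically favour rare types. A partly enriched type would give a mixed trace, which I would discard as ambiguous. Four composites and reads in both directions mostly repeat the same view of the dominant sequence.

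I should therefore expect to record one type, echovirus 11, in each catchment, although the north really has two and the south six. The traces will probably look clean and the controls will pass, so nothing will warn me that the tie is false.

To compare diversity, I will deep sequence the amplicons, aiming for tens of thousands of reads per sample, with replicate PCRs and a mock mixture containing types at 1% to set the calling threshold. The Sanger results can only support a statement about which type dominates.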